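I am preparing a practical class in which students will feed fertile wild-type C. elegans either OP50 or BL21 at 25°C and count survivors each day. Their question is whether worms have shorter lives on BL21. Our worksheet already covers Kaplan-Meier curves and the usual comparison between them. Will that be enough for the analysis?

Yes, the usual logrank test will do. It can miss the benefit of foods such as HB101 and HT115, whose advantage over OP50 lies mainly in early deaths, and for those you would choose the generalized Wilcoxon test in advance. Your class is using BL21, however, and both tests detect the shorter lifespan on that food.

Have students run the diets in parallel, censor lost animals, plot the curves, and give the difference in mean lifespan with its confidence interval. Keep logrank as the worksheet's primary test.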